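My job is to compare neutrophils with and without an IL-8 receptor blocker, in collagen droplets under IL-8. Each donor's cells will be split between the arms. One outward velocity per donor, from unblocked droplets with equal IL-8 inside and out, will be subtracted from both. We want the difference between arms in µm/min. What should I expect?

Donor variation is the obvious worry, but every donor supplies both arms. More interesting is the stimulated reference, since a control with activity of its own takes away real signal. Drug solvents can ease a mouse's infection, for instance, shrinking the drug's apparent benefit. Likewise, cells can drift outward in equal attractant, possibly through adsorption to collagen, and both my corrected velocities may be too low.

To distort my comparison, however, the subtraction would have to differ between arms. It is the same number, so it cancels exactly. I'll use the planned correction and report the paired difference with its confidence interval. If the blocker works, I expect lower outward velocity in that arm, by the same margin whatever the reference does.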